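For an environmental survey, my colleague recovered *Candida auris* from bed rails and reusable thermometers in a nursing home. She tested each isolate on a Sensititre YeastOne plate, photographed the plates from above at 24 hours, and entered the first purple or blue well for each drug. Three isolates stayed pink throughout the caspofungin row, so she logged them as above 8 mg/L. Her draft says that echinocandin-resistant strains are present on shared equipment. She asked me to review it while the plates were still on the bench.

Most people would score the colors just as she did, since that is the standard endpoint. But pink only shows that cells are metabolizing. Wild-type *C. auris* can turn a full caspofungin row pink while its growth is inhibited, and *FKS1* mutants produce the same color. Her photographs therefore cannot support the claim.

I asked her to put those three plates over a magnifying mirror now and compare each caspofungin well bottom with the drug-free well. The MIC is the lowest concentration at which growth has fallen by roughly 50%, even if the liquid is bright pink. She should keep ">8" only where no well meets that test, and state which endpoint she used.

Her color readings for anidulafungin and micafungin should stand, because judging those by growth can hide resistance. Any isolate above 0.25 mg/L for either drug needs *FKS1* sequencing or confirmatory testing. That cutoff is only a screen, and growth reading is subjective and off-label, so she should check both against sequenced strains before publishing.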